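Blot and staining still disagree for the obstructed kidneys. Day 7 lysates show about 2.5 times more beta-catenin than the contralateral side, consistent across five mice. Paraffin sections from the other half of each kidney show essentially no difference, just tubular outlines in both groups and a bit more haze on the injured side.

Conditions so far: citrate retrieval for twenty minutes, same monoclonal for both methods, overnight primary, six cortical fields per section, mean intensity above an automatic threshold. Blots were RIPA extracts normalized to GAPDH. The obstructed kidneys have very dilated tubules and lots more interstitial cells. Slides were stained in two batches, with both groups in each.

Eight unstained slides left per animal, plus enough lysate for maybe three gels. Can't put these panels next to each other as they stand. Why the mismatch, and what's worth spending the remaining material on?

I suspect my image measurement. Mean intensity above an automatic threshold mostly measures bright junctions, missing added area and haze that could be real cytoplasmic or interstitial beta-catenin. GAPDH may also fall with injury, inflating the blot result, or citrate may under-retrieve the nonjunctional pool.

- First I'll reanalyze existing images for background-subtracted integrated intensity per tissue area, excluding lumens and separating tubules from interstitium.
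- One gel goes to total beta-catenin and GAPDH against total protein, and a second to active beta-catenin if the increase holds.
- Two slides from one animal will compare citrate with pH 9 retrieval, plus a third without primary to test the haze.
- Then I'll costain one slide per animal with PDGFR-beta and DAPI in one batch.

If tubules remain unchanged, the extra interstitial cells could reconcile both panels. Failing that, I'll try an antibody against another region on one spare slide, since my monoclonal might miss a modified pool in fixed tissue yet detect it once denatured on blots.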